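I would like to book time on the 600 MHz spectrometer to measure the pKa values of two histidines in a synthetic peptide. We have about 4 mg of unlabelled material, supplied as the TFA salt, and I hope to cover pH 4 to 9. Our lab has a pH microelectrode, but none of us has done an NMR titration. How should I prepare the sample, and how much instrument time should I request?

Request about six hours, enough for setup and 12 to 15 proton spectra with pH adjustments.

Make 550 µL of 0.5 to 1 mM peptide (roughly 1 mg at 2 kDa) in D2O with 100 mM NaCl and a trace of DSS. D2O removes overlapping amide signals, and the TFA can stay, although the sample will start acidic.

Step by 0.4 units using 0.1 M NaOD or DCl, measuring pH before and after each spectrum. Collect 64 scans at 298 K with water suppression, and fit each histidine's C2 proton shift (about 8.6 falling to 7.7 ppm) to the Henderson-Hasselbalch equation.

Report the pKas as uncorrected D2O readings, or use 10% D2O for aqueous values directly. To assign which histidine is which, add an overnight TOCSY and ROESY in 10% D2O.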